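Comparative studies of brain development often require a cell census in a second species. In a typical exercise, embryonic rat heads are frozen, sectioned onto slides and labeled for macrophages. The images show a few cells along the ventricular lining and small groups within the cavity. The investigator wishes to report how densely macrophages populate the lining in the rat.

Such images can arise when cells that adhered in life detach during cryosection processing and settle on the glass. The lining then appears falsely sparse. To preserve it, encase an unopened brain in agarose, prepare vibratome slices about 500 µm thick, and promptly seal each in additional agarose. Only then immunostain, counting attached cells per area in confocal stacks below the cut surface. The second coat supplies the protection. This practice rests on limited mouse work, so confirm it in rats by locating prelabeled cells before and after staining.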